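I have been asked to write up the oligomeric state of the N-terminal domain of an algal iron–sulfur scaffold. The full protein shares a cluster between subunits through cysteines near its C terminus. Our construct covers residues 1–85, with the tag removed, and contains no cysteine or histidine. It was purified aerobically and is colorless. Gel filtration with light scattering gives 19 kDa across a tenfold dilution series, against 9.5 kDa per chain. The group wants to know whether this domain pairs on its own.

I should report the domain as a dimer from the data already in hand. Light scattering gives a mass independent of shape, so I am not mistaking an elongated monomer for a pair, and the value holds on dilution.

I would hesitate if this were the full-length scaffold. An empty cluster site shared by two chains can pick up zinc or another stray metal, producing a colorless dimer that reductant will not separate. In that case I would withhold the apo assignment until I had chelated thoroughly, tested a ligand mutant and put the cluster back.

This construct, though, ends before the cluster site. It has no cysteines to form that bridge or a disulfide, and no histidines or tag to offer an obvious substitute. I have no cluster ligands to mutate and no site to reload, so those experiments would not help.

I will give the measured and predicted masses, the buffer and the concentration range. My conclusion will be that the isolated domain dimerizes under these conditions without the cluster-binding region.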